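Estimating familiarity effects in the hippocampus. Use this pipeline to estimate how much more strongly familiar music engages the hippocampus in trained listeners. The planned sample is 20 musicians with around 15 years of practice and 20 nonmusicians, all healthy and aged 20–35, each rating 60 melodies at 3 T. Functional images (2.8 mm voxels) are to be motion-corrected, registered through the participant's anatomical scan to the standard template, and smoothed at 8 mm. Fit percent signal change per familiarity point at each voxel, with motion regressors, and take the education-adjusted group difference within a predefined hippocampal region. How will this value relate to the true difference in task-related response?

The readout is the fractional change in blood-oxygenation signal per familiarity point. Each voxel mixes responsive gray matter with white matter and fluid, so a group with more gray matter per voxel could show a steeper slope despite identical responses per unit of tissue. Expressing the signal as a percentage does not fully remove this effect.

Its size can be judged by supposing that there is no functional difference. Any hippocampal size difference between healthy young groups is likely to be a few percent, and registration through the anatomical scan absorbs part of it. If the remaining gray matter fraction were roughly 5% higher in musicians, a shared slope of 0.05% per point would become about 0.0525%. That gap is well below what 20 people per group could resolve. Mimicking a response half as large again would require about 50% more responsive tissue per voxel, which is implausible here.

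Smoothing acts more strongly on the magnitude. An 8 mm kernel is comparable to the thickness of the hippocampus, so it spreads some signal out of the region and admits some from neighbouring tissue. A response confined to the hippocampus might lose roughly a quarter to a half of its amplitude, and less would be lost if adjacent cortex responded similarly. This affects both groups alike, so it scales a real difference without creating one. A spurious result would need a substantial group difference in the neighbouring tissue itself, which nothing given suggests.

The value should therefore be a reasonable estimate of the true difference in familiarity-related BOLD response at this resolution, correct in direction apart from sampling error and somewhat conservative for a focal effect. Gray matter differences should contribute little, and equal responses should yield a value near zero. It can be reported as the education-adjusted difference in percent signal change per familiarity point, with its confidence interval.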